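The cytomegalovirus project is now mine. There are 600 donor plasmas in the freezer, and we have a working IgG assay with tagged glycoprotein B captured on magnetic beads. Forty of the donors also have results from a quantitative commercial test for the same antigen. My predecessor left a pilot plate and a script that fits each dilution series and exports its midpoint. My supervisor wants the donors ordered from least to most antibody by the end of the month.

Before I trust that script, I need to think about what it throws away. An EC50 says where a sample falls to half of its own maximum. If I shrink a curve a hundredfold, the script returns the same answer. That is harmless when everyone reaches one ceiling, but on beads, plasmas can level off orders of magnitude apart. A feeble donor could then outrank a strong one, and the flat readings I would be tempted to call saturated would hold the information I need.

So I'll work in this order.

1. I'll titrate the forty characterized donors, checking that they cover weak through strong responses, in eight fourfold dilutions starting at 1/25. Antigen-free beads go in every well.
2. I'll draw all the curves on common axes, with no conversion to percent of maximum. This is the deciding step. If the tops coincide, the script can stay. If they differ widely, I need to keep height, and forcing a shared Top would only hide it.
3. I'll subtract the empty-bead readings and take the area under each curve against log dilution, using the same limits throughout.
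4. I'll also compute log(antigen-bead signal / empty-bead signal) at one dilution with near-maximal signal and tight replicates. I'll try 1/100 first, since stronger plasma can be noisy or show prozone suppression.
5. I'll titrate a positive pool on each plate to follow drift and permit calibration to a reference standard.
6. I'll calculate Spearman correlations against the commercial values for area, single dilution and EC50, then inspect the plots. If the strongest donors pile up at one bead or detector limit, they need more dilution.

If one dilution does as well as the area, the other 560 donors won't need titrating. The evidence behind this approach is narrow and the cause of unequal plateaus is unsettled, so my own check matters. Even good agreement will only justify a ranking, and I won't claim that double the signal means double the antibody.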